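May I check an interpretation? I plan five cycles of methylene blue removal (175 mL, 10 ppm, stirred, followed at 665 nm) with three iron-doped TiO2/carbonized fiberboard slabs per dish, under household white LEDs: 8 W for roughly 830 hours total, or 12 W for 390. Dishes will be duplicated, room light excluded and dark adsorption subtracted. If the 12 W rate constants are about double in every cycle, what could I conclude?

The apparent rate constant for light-driven dye removal generally rises with the number of usable photons reaching the slabs. With room light excluded and dark adsorption subtracted, your comparison reflects what each bulb contributes.

I do wonder about dimming, since the 8 W bulb runs about twice as long. But household LEDs typically take roughly 10,000–25,000 hours to lose 30% of their output, so I'd expect a loss of only a few percent by 830 hours. That is nowhere near a factor of two. Ageing would also make the gap grow over successive cycles, whereas yours would already be there in the first and then hold steady. I'd let that go.

So you could conclude that the 12 W bulb drives methylene blue removal about twice as fast in your setup, roughly halving the time to a given removal, and that this advantage persists through five uses of the slabs. A twofold gain from 1.5 times the wattage is plausible, because wattage measures electrical input, and bulbs differ in efficiency, spectrum and beam shape.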